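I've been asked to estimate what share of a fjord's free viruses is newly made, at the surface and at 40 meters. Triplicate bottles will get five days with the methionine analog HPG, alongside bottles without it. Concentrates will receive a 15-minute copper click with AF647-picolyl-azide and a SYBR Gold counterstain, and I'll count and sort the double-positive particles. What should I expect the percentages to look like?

These percentages come from counting very faint objects that cross a threshold. When a population lies close to an instrument's noise, incomplete staining changes the count itself, because everything just under the line is scored as negative.

A virion holds little protein, and 15 minutes may put dye on too little of its HPG. New viruses would then be scored as old, so I expect any labeling error to push my percentages down, possibly to control levels. If deep virions contain less HPG, they would suffer more, and I could exaggerate the decline with depth. I can't predict the size of the loss, since it may vary with the water, and a 30-minute click sometimes gives sortable virions.

For particles this dim, the better default is a long, oxygen-free reaction with very little dye, which can improve both signal and background, although why background drops is unknown. I'll purge the solutions with argon and use 0.1 µM azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM ascorbate and 25 mM aminoguanidine. That gets six hours at room temperature in dark, almost full tubes.

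Since fjord water is new to me, I'll first click labeled and control material from each depth for both 30 minutes and six hours, leaving the cytometer settings untouched between them. Unless half an hour separates the positives cleanly at both depths, every bottle gets six hours.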